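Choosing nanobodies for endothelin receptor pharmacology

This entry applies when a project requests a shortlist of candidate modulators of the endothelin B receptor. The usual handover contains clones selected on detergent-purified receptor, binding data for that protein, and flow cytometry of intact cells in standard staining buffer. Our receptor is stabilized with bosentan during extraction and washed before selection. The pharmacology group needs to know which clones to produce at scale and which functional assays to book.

Rescreen every clone on cells with and without ligands before drawing up the shortlist. Some extracellular binders need a specific drug in the pocket, often the one removed after purification, so the standard stain can exclude promising modulators.

1. Assign each clone wells containing vehicle, bosentan, any other ligand used in production, an agonist, and at least two further antagonists differing in size and substituents. The partner can be a drug the clone never encountered. If space is tight, prioritize vehicle and bosentan itself, because changing one functional group can eliminate binding.

2. Preincubate cells for 30 minutes at 4°C, starting with 10 µM ligand. Check that occupancy, L/(L + Kd), remains near 99% at the diluted concentration L. Weak ligands, with a high dissociation constant Kd, need more.

3. Add an equal volume of nanobody to give 250 nM, and allow one hour for binding.

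4. Include saturating ligand, typically 5 µM, in washes, secondary stain, and acquisition buffer. Otherwise, the drug and nanobody may dissociate before measurement.

5. Gate on a separate surface receptor tag, and run ligand-matched, receptor-negative cells to expose nonspecific staining. Provisionally accept fivefold over background in any condition.

6. Label hits ligand-independent, ligand-blocked, or ligand-dependent. Leave the others unassigned and test permeabilized cells, since ligand cannot expose an internal epitope. Evidence on how many clones are recovered is thin, so let this screen determine production numbers. Expect fewer if selection did not enrich for extracellular binding.

7. Titrate ligand-dependent hits with and without their partner to confirm the requirement, then shortlist them as candidate allosteric modulators.

8. Book functional assays that include the partner, since the nanobody may not bind otherwise. For example, titrate bosentan against fixed endothelin-1 with and without nanobody. Also measure radioligand dissociation, especially for tight-binding ligands, because a nanobody can slow drug release without obviously altering signaling.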